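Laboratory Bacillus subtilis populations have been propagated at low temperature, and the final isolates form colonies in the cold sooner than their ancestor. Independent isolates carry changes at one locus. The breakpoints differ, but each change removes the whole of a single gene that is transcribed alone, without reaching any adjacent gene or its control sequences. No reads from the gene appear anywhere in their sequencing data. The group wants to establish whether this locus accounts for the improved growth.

The right test follows from how these isolates arose. Selection enriches beneficial mutations along with any passengers in the same genome. Passengers seldom recur independently, so repeated hits identify a candidate. To separate the candidate from its passengers, we must give the ancestor an equivalent change and nothing else.

What counts as equivalent depends on what the mutation left behind. A lost start, premature stop or frameshift leaves coding sequence, and selection could be favoring some residual activity. Deleting that gene might then harm growth where the evolved allele helped, which is why such alleles need exact reconstruction.

Here every isolate lacks the entire gene, and the neighbors are untouched. There can be no residual product, so an ordinary deletion reproduces the selected state.

Therefore, make a markerless deletion in the ancestor and verify it. Spot tenfold dilutions of the ancestor, knockout and evolved isolates on the selection medium, at both the selecting and normal temperatures. If the knockout matches the evolved isolates, gene loss is sufficient. If it falls short, examine their other mutations.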